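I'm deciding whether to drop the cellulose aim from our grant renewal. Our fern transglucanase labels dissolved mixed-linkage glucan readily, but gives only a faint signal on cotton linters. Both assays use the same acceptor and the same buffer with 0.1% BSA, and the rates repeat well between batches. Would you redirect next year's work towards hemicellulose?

Don't drop it yet. At 0.1% BSA, cotton activity can be strongly suppressed, probably through enzyme sticking to fibres. Titrate BSA from 0 through 3 to 10% on both donors, keeping cotton loading fixed. Around 3% may boost cotton alone, though your enzyme could differ.

At each dose, also incubate enzyme on damp cotton overnight without acceptor, elute for six hours, and assay on soluble glucan. Divide by a matched cotton-free control. Rising recovery supports sticking.

Decide using the ratio at the lowest dose giving near-maximal cotton activity.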